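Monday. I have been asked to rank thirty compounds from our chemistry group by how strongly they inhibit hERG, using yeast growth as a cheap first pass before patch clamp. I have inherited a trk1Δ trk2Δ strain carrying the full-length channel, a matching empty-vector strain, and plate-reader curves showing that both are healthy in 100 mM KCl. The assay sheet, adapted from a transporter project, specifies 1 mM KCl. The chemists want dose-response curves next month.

I can only measure inhibition if there is channel-dependent growth to inhibit. At 1 mM there probably won't be any, even in solvent alone. hERG opens on depolarisation, so the very negative yeast membrane should keep it mostly shut, and rescue needs roughly 5–10 mM.

The compounds must therefore wait for a potassium series. I'll wash both strains out of 100 mM KCl and start them at OD 0.05 in the real inducing medium, at pH 6.0 and room temperature, with solvent included. I'll cover 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM for five days. Rates come from slopes of ln(blank-corrected OD). I want the biggest repeatable channel-minus-vector difference, just short of where the vector starts growing. My placeholder is 7.5 mM.

I'll dose there and again at 100 mM, where slowed growth points to general toxicity.

This rescue has not worked consistently between labs, so I need to see it in my own wells, and check that a known blocker suppresses it, before promising any ranking.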